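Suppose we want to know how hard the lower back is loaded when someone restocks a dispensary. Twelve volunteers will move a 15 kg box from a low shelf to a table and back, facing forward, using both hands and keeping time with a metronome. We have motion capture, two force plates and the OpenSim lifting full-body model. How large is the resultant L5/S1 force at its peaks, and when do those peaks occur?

Your most important decision comes before anyone lifts: put six-axis load cells in the handles.

You will be tempted to give each hand half the box, using F = −(m/2)(a − g), with m the box mass, a the hand's acceleration and g the gravity vector. Through the middle half of handling, that is good to about 0.1–0.2 kN. But it inflates most pickup and placement peaks. Expect 20–25% too much at the table and about 10% too much when setting down on the shelf, although the shelf pickup can be right. Peaks also slide towards the ends of handling by up to a tenth of the phase. The likely reason is that the hands are given the whole weight while the furniture still bears some. Welding a box to the model's hands is no better. And please don't use my percentages as corrections.

So record the handles together with body markers, box markers and ground reactions. Transform their forces, moments and application points into laboratory coordinates, and apply them as external loads. Leave the box's mass out, or you will count it twice.

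Next, find pickup and placement from the box's vertical trajectory, remembering that a box can start moving before the hands fully support it. Cut each phase into quarters and take the early and late peaks separately.

Results differ between labs, so check your own setup before believing any mass-based peak. For a few trials, plot L5/S1 force beside the vertical pelvis residual, the artificial force that balances the model, and mark surface contact. A residual above 5% of peak net external force at a spinal peak leaves that peak unverified until you compare it with handle data. Report the maximum residual as well as its root-mean-square value, which can hide spikes.

For our dispensary question, we will take both peak size and timing from the measured forces.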